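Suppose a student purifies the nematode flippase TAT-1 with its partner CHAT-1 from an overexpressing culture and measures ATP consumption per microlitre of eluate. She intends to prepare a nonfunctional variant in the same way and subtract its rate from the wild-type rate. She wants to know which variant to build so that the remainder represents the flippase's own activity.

Write the wild-type rate as F + C + B, for flippase, complex-bound contaminants and independent background. A dead mutant with relative yield r per litre gives rC + B. Subtraction leaves F + (1 − r)C, which reliably isolates F only when r approaches one.

Mutating the phosphorylated aspartate can make r small by lowering expression of both subunits, as in yeast Drs2p–Cdc50p. She should therefore prefer the dephosphorylation mutant equivalent to Drs2p E342Q, which preserves yield. Because TAT-1 may differ, she should measure r by blotting both subunits in eluates from equal culture volumes.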